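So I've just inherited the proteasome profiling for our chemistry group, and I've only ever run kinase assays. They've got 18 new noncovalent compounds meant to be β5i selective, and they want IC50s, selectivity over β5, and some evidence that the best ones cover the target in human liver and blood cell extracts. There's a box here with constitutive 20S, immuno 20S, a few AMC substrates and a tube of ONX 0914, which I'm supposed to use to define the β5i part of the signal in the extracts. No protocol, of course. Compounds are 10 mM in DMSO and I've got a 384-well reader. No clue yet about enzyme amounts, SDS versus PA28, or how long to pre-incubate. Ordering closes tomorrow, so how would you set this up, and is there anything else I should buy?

Start with 0.5 nM 20S in 20 µL of 20 mM HEPES pH 7.5, 0.5 mM EDTA and 0.01% BSA. Activate with about 12 nM PA28α, since SDS can distort potency.

Run ten threefold dilutions from 10 µM at 1% DMSO. Preincubate for 30 minutes, add 20 µM Suc-LLVY-AMC and take initial slopes at 37°C, 380/460 nm. Selectivity is the constitutive IC50 divided by the immuno IC50. Recheck leads with longer preincubation and less enzyme.

For extracts, use about 2 µg protein without SDS. Titrate ONX 0914 on both purified enzymes and the extracts, and use the highest dose that spares β5. Liver contains β1-β2-β5i intermediate proteasomes, which may need more ONX 0914 than immuno 20S, so treat the blocked signal as a lower bound on β5i and cross-check coverage with Ac-ANW-AMC. Keep dilution minimal after dosing, since your compounds can dissociate.

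Buy PA28α, epoxomicin for background, free AMC, black nonbinding plates, and Ac-ANW-AMC (β5i) and Ac-WLA-AMC (β5) for extracts. Use PBMCs, as red cells have essentially no β5i.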